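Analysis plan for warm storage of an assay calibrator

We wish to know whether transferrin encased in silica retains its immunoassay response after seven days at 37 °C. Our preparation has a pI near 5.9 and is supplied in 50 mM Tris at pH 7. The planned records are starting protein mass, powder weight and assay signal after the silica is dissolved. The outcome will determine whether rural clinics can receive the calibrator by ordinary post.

Storage testing will begin only after capture is verified, because protein that never entered the powder could be misread as heat damage. Acidic proteins can yield almost no collectable material in the supplied buffer. Weight is no safeguard, as magnesium salts can promote precipitation without trapping much protein.

Transferrin will therefore be exchanged into additive-free 50 mM glycine at pH 7.4, with the pH tracked throughout. Close to full capture is plausible, but the supporting evidence is sparse. A 1 mL pilot will accordingly include Tris, Tris with 20 mM calcium chloride, and protein-free controls as well.

Protein at 1 mg/mL will react for one hour with prehydrolysed tetraethyl orthosilicate added at 1:50. Following centrifugation at 14,500 × g and a water wash, the captured fraction will be calculated as (input mass − protein mass in both liquids)/(input mass). The best condition will supply the storage batch.

We will report capture, recovery on release and signal per milligram of recovered protein separately. Warmed powder will be compared with unstressed powder and with warmed and unstressed solution.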